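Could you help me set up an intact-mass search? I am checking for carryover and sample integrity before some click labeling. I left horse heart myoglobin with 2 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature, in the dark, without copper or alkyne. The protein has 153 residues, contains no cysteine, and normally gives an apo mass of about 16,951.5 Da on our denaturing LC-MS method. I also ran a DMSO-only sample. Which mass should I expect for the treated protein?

Extra peaks in such mixtures can arise when a reactive free thiol attacks a millimolar aryl-type azide, giving a sulfenamide at the azide mass minus 28.01 Da, along with a species at −32.06 Da. Your myoglobin has no cysteine, so that route is unavailable and neither product belongs in your list. Expect unmodified apomyoglobin at about 16,951.5 Da, since the heme dissociates under denaturing conditions. Deconvolute with your normal settings and overlay the DMSO sample. If the spectra agree within your usual tolerance, record the protein as unchanged and proceed with labeling.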